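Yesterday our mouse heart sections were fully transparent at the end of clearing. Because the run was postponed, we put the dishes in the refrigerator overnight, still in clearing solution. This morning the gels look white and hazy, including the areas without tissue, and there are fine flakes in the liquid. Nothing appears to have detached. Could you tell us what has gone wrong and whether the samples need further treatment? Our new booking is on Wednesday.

Your samples are almost certainly fine. Clearing solution contains SDS, a detergent that comes out of solution in the cold, forming flakes in the liquid and a white haze inside the gel. The haze in areas without tissue is the giveaway, since incomplete clearing would affect only the sections. The RNA is anchored in the gel, and a cold night shouldn't have harmed it.

All they need is warming:

- Put the sealed dishes at 37 °C for 30 to 60 minutes, swirling gently once or twice. The flakes should dissolve first, and the gels may take a little longer. Don't wipe or pick at the surface.
- If any haze remains after a couple of hours, replace the liquid with about 5 mL of prewarmed clearing premix and give it another hour. Make sure the stock bottle is fully dissolved and mixed too.
- Check them against a dark background. Once they look as they did yesterday, they need no further digestion.

Until Wednesday, keep them in clearing solution at 37 °C, protected from light. Holding cleared samples this way for a few days is routine, but if the total will run beyond about a week, check the limit for your kit version with the core. Drying is the main risk, so seal the dishes, set them level in a closed box with damp paper towels, and check daily that the gels are covered. If you cleared at 47 °C, don't use that temperature for the hold.

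On the day, pour off the clearing solution while it's still warm and do the usual washes with buffer at room temperature, because cold buffer can precipitate the SDS again before it has washed out. Add an extra five minute wash if you see foam or haze. As long as the gels are clear and flat when you check them, go ahead and thaw the cartridge and stain as normal.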